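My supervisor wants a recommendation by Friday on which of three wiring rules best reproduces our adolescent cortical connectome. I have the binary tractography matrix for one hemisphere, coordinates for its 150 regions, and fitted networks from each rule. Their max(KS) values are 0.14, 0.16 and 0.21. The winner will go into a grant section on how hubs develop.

I am tempted to pick 0.14, but that lead may only reflect better local clustering. Relocating short edges at matched length hurts this score more than relocating long ones, whereas hub identity depends more on the long ones. So I will count the real edges each rule reproduces and divide by the real total, separately below 30 mm, between 30 and 90 mm, and beyond. I will also rank-correlate regional degrees with the data. If all three miss the long edges and the hubs, my answer on Friday is that none qualifies.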